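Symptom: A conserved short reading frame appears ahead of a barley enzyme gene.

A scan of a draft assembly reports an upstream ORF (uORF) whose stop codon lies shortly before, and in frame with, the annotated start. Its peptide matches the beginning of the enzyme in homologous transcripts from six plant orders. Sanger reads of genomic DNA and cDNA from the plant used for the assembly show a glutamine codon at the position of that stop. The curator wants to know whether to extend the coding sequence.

A true regulatory uORF can be joined to the main ORF in roughly a quarter of homologous transcripts, because one gene can yield both separate and fused splice forms. Matches to protein N-termini in distant species therefore mislead when a separate uORF really exists and the fusions are a minority. That situation calls for calculating the fused share and comparing it with a cutoff that keeps known regulators, which is 0.3 in plants.

Diagnosis: Here the Sanger reads show that the separating stop codon is absent from both the gene and its RNA. It is an error in the draft assembly. A ribosome starting upstream would continue straight into the enzyme, so there is no separate uORF to evaluate. The ordinary reading of the homology is correct, and calibration would add nothing.

Remedy: Correct the assembly, extend the coding sequence to the upstream start, and remove the entry from the uORF list. Check that the revised protein aligns continuously with its homologues, and attach the reads to the record.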